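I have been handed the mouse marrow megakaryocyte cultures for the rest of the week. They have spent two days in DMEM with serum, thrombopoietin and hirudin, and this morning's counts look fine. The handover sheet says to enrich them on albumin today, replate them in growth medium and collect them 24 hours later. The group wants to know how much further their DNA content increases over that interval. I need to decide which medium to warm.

Would serum hurt here? It can when mature cells are meant to form proplatelets. For that assay I would switch to serum-free DMEM directly after enrichment, which apparently arrests them in G1 and raises formation even in marrow without hirudin. I would also test both media side by side, since findings differ among labs.

But tomorrow's readout is the gain in DNA content. These young cells must continue endomitosis, and arrest could suppress exactly what I am measuring. I will warm the usual growth medium and follow the sheet.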